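Activity missing from enzyme-coated zeolite particles can turn up in the liquid around them. Lightly crosslinked enzyme survives routine washes but comes off in a releasing solution, so apparent destruction is really detachment. In general, when a signal vanishes after a liquid treatment, its source may simply have left.

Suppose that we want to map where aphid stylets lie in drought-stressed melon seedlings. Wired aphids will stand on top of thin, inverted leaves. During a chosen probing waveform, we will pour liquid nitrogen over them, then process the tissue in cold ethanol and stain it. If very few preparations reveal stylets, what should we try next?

Once again, a hold that suffices during setup meets a harsher liquid treatment before anyone inspects it.

| Role | Enzyme assay | Aphid experiment |
|---|---|---|
| Attached object | Enzyme | Aphid and stylets |
| Support | Zeolite | Leaf |
| Challenge | Releasing solution | Nitrogen stream |
| Mistaken diagnosis | Inactivation | Poor staining |

A direct pour tends to push the aphid off and uproot its stylets, so better staining would recover nothing. Because the challenge here is impact, the remedy is shielding, whereas the enzyme needs more crosslinking.

Next, secure the leaf and gold tether on one rotatable mount. Turn it so that the aphid hangs beneath, verify the waveform, and pour onto the side away from the insect. Cover promptly with powdered dry ice. Judge the change against a realistic yield of one third to one half with stylets in place, and freeze at least two to three times the number needed.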